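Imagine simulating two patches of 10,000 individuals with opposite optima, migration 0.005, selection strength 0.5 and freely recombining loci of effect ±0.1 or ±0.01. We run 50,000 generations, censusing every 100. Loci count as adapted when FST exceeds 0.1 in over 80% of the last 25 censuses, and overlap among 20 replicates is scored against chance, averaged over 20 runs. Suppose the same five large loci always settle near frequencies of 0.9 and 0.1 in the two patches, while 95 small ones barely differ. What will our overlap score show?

We might worry that an arbitrary FST cut-off shapes the score, but that would require loci lying near it. Frequencies of 0.9 and 0.1 give an FST of about 0.64, while the small loci sit near zero, so any threshold from roughly 0.05 to 0.5 would select the same set. With patches this large, the five will also comfortably meet the 80% rule. Two replicates each drawing five of 100 loci at random would share only 0.25 on average, with a standard deviation of about 0.48, whereas every pair of ours shares all five. We will therefore see complete overlap, twenty times the chance expectation and about ten standard deviations above it.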